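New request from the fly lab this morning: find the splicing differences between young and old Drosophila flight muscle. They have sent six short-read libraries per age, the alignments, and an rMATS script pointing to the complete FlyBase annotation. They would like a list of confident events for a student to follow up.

FlyBase covers every tissue and stage, and rMATS will turn isoforms absent from muscle into candidate events. That can swell the significant list with real changes and nonexistent structures alike, so I can't just discard the extras or trust a severe P cutoff. I need evidence for both paths. With ages pooled, I'll require split reads across each defining junction, checking a cassette exon's two inclusion junctions separately, and report the share of calls that fail. This check is unvalidated, so the student should start with RT-PCR.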